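**Choosing host cells to classify receptor variants**

When you classify extracellular-domain variants by transfection, an assay in a protein-production line can pass a variant that fails elsewhere. In overexpressed short-form BMPR2, N126S abolishes receptor-driven BRE-luciferase signalling in HepG2 liver and 2H-11 endothelial cells. In HEK293 EBNA cells, it reaches the surface normally and shows no clear defect by ID1 qPCR. Severe binding mutants signal poorly in all three lines, so those controls cannot reveal this blind spot.

The effect of the host has not been separated from that of the assay. Better folding in production cells is one possible explanation. Alternatively, high expression and a 24-hour qPCR readout may let a partly active receptor saturate the response, while the later, serum-starved reporter exposes it. Changing cells alone might then not help.

1. For BMPR2, use the short form lacking the cytoplasmic tail, which signals without added ligand. The full-length form expresses poorly and adds no signal.

2. Include wild type, empty vector and binding-defective controls. For BMPR2, G83E abolishes signalling and G89E reduces it. Add N126S as well.

3. For a workable reporter assay, cotransfect receptor, BRE-luciferase and β-galactosidase plasmids in triplicate in 24-well plates, with cells in DMEM containing 10% fetal bovine serum. After 48 hours, serum-starve overnight and read both reporters.

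4. Divide luciferase by β-galactosidase, then calculate activity within each host as (variant − empty vector)/(wild type − empty vector).

5. Compare HEK293 EBNA with a disease-relevant line at three DNA doses, matching readout, timing and serum. If only EBNA passes the variant at every dose, trust the relevant line. If lower doses or matched conditions expose the defect in EBNA, adopt those conditions. If both pass it while defective controls fail, report no defect detected under those conditions.

Passing in other lines does not exclude a modest defect, since a receptor with roughly fivefold weaker binding can still signal normally there.

The discrepancy is established only for N126S. Whether this variant reaches the surface of the other lines, which result reflects patient cells, and whether other glycosylation-site variants or other receptors behave similarly are not established. HEK293 EBNA remains suitable for detecting severe binding defects.

If you cannot run the comparison, start with the reporter in a disease-relevant line, and leave any variant that has passed only in production cells unclassified.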